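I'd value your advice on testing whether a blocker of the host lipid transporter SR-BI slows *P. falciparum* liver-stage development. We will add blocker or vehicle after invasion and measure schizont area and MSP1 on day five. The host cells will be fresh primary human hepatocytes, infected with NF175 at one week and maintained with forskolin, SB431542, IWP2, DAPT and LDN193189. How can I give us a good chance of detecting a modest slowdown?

Make sure your vehicle controls grow well, or a slowdown will be hard to see. Your maintenance blend supports falciparum schizont size and number poorly in week-old human hepatocyte cultures, even though IWP2, SB431542 and DAPT are each helpful separately. Replace it with serum-free Williams' E containing B27 and one additive. Area and MSP1 call for IWP2, which promotes size and maturation, while a count endpoint would call for either SB431542 or DAPT. Put both arms in 0.5 µM IWP2 with matched solvent, and test the blocker against that background.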